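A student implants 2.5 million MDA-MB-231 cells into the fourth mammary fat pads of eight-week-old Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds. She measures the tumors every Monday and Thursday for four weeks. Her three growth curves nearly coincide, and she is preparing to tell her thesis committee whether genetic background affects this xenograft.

**1. What can she conclude?**

If her confidence intervals are narrow, the strains are interchangeable for fat pad tumor size at this dose and time. They may still differ subcutaneously, where NOD tends to support large tumors and C57BL/6 small ones.

**2. Should she use only the flank for future host comparisons?**

No, because that site can hide effects too. Losing host integrin α11 can slow this line in the fat pad without a detectable change under the skin. Evidence for both patterns is limited, so she should test both sites and treat each null as local.

**3. How should she finish the project?**

She should randomize age-matched females within each strain to flank or fat pad, using one cell preparation and dose, without Matrigel if possible. A pilot sets group sizes. She then compares volumes, calculated as length × width²/2, around day 21. Her model of log volume should include strain, site, time, their interactions and a random mouse effect. She tests strain-by-site directly and reports ratios with confidence intervals for each site. NOD versus C57BL/6 in the flank checks assay sensitivity.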